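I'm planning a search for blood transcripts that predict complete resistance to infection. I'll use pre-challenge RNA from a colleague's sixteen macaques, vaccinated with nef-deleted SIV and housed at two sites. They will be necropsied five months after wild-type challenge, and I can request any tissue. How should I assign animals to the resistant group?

You'll be inferring an early event from what survives much later, and intervening losses make such events look rarer. Rat stem cells can build kidneys in mouse embryos, for example, but those embryos die before birth, so newborns reveal no successes. If your animals eliminate infected cells before necropsy, sorting by PCR will mix controllers into the resistant group and could blur your signature.

Negative PCR can coexist with traces of Nef, which the vaccine doesn't supply. Request viable mesenteric node cells for a T cell assay with Nef peptides exclusive to the challenge strain, and fixed spleen for wild-type Nef staining. Analyse trace-only animals as probable controllers, separately from overt infections. Admit only wholly negative animals to your third group, and call it "no evidence of infection".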